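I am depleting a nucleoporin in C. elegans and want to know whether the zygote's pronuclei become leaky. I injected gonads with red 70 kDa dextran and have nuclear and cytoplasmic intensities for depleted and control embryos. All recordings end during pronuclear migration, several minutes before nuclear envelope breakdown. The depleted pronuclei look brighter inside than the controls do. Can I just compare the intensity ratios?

Yes, go ahead with your dextran data. Dextran misleads when it serves as a passive baseline after envelope breakdown, because it then accumulates in the spindle region and dividing by it can hide protein enrichment. Polyethylene glycol would be the first choice for that job. Your recordings end before breakdown, and you are measuring exclusion, which dextran reports well. Subtract background, divide nuclear by cytoplasmic intensity for each embryo, and compare the groups at matching stages. A higher ratio after depletion supports a leakier envelope.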